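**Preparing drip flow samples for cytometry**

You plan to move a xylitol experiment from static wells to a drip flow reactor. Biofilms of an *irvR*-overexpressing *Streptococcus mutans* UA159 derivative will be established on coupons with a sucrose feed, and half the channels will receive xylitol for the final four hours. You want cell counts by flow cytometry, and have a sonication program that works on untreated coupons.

**What can go wrong?** Xylitol makes this strain's biofilms resist sonication under drip flow as well as in static culture. A program sufficient for untreated coupons can leave large aggregates, which register as single events or are lost to filtering and gating. Treated coupons then appear to carry fewer cells.

**How do you detect it?** Sonicate about three coupons from each condition. Before filtering anything, inspect the suspensions under a microscope, and check the coupons for residue. Keep the program if clumps and residue are equally scarce in both conditions.

**What should you try first?** Add sonication cycles gradually, judging dispersal by the more resistant condition. Image and plate both conditions at each increment, because added cycles can damage cells and are not guaranteed to give a usable suspension.

**Which program should you adopt?** Run every coupon on the shortest program that disperses the resistant condition with no loss of viability. If none qualifies, replace cytometry with confocal measurements of the intact biofilms.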